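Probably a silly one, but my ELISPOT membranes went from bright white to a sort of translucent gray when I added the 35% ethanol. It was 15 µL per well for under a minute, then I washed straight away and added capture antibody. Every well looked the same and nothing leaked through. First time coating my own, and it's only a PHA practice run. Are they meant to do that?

Yes, that's exactly what they should do. Dry PVDF looks white because its air-filled pores scatter light, and it turns translucent gray when the ethanol wets them. An even change across the wells means the membrane is ready to bind antibody, and 15 µL of 35% ethanol for under a minute is standard.

Carry on with coating overnight at 4°C, then:

1. Wash about five times with 200 µL of sterile PBS and block with medium containing 10% serum for at least 30 minutes. Have the next solution ready so the membranes stay wet, and keep your tips off them.
2. Try a few cell numbers, such as 25,000, 50,000 and 100,000 PBMCs per well with PHA at about 5 µg/mL, since IFN-γ spots can merge at higher densities. Include unstimulated wells to check background.
3. Leave the plate unstacked and undisturbed during the cell incubation, because movement smears the spots.

The membranes will turn white again when you dry them after development, so let them dry fully before reading.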